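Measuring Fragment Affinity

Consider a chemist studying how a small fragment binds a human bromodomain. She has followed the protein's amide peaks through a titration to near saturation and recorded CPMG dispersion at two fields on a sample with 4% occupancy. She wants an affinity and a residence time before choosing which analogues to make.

She should first look for pocket peaks that remain weak near saturation. A ligand that shifts between bound poses can raise the complex's R2 far beyond what its mass suggests. A fit assuming equal free and bound R2 then underestimates occupancy and overestimates Kd, while still returning correct shift differences. The remedy is to calculate occupancy from the titration Kd and total concentrations, hold it fixed, and fit the bound R2 separately. Tenfold errors are possible, but the evidence is narrow, so she should compare the conventional Kd with her titration value.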